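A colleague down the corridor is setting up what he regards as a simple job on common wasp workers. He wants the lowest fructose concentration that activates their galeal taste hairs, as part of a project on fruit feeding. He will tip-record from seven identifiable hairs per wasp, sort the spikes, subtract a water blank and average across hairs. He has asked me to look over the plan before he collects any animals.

The step I would change is averaging seven hairs before seeing how each responds to water. Neighbouring taste hairs can differ: on the galea of commercial Bombus terrestris audax workers, A-type sensilla 4–6 fire more to water than 1–3. Experience there is that sorting fails to distinguish those spikes from the main sugar neuron's. A blank is an unsafe correction too, because lactose, xylose and mannose above roughly 10 mM switch that background off.

That pattern is established for those bumblebees, so he should assume neither that wasp hairs are equivalent nor that the first three are quiet. He should begin by touching all seven with demineralised water in a few wasps. Any that fire more are left out, while seven similarly quiet hairs can all stay.

He should then record the same quiet positions in every wasp, using water and a fructose series including 10, 100 and 1,000 mM. I would have him model the unsubtracted counts with wasp as a random effect and report the lowest concentration significantly above water at post hoc p<0.05.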